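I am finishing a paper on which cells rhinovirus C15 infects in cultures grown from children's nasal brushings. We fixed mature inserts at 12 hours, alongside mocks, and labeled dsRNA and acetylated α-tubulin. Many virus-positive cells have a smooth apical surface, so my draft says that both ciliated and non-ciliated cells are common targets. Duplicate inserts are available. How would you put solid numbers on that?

Hold that sentence until you have stained for FOXJ1. Infection can scatter a ciliated cell's apical tubulin by 12 hours while this nuclear lineage marker persists, so a smooth surface does not establish cell type.

1. Label the duplicates for dsRNA, FOXJ1, acetylated tubulin and nuclei. With mouse J2 and 2A5, use isotype-specific secondaries and finish with conjugated anti-tubulin.
2. Calibrate FOXJ1 positivity on each child's mock.
3. Take complete stacks at intervals of at most 1 µm, linking each viral signal to its nucleus. Set untraceable cells aside.
4. Treat FOXJ1-positive cells as ciliated regardless of their surface. Add clearly tufted FOXJ1-negative cells, flagged. The remainder are non-ciliated.
5. Describe tubulin independently as apical, dispersed or absent.
6. Report ciliated cells as a fraction of scorable infected cells per child, beside the tuft-only figure.

Not every lab sees this, and the evidence is limited. Confirm that tuftless FOXJ1-positive cells are enriched among infected cells relative to neighbors and mocks, since immature cells look similar. Distrust FOXJ1 if many tufted infected cells lack it.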